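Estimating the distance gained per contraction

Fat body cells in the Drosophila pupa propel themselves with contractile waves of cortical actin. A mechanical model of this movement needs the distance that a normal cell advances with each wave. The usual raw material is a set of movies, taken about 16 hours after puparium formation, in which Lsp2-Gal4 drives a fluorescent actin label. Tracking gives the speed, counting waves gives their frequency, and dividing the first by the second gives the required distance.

Make the movies with LifeAct-GFP, because both terms of the ratio can depend on the label. LifeAct-GFP does not significantly change speed in these cells. Utrophin-GFP slows them and produces an abnormally dense, stable meshwork. GMA-GFP also alters speed, but without those visible defects, so convincing images and earlier use in this tissue cannot guarantee a sound model input.

Before fitting, check the speed against cells with unlabelled actin:

1. Drive nuclear mCherry with Lsp2-Gal4, with and without LifeAct-GFP.
2. Film about 20 pupae per genotype for three hours, matching body region and frame interval.
3. For corrected nuclear tracks lasting at least 90 minutes, divide path length by duration and average within each pupa.
4. Calculate bias = (reporter speed / control speed) − 1, with a confidence interval across pupae.

At a given wave frequency, a 10% underestimate of speed makes the distance per wave 10% too short. Carry the interval into the model, since a nonsignificant difference does not establish that LifeAct-GFP is inert. Confirm by confocal imaging that waves peak at the rear.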